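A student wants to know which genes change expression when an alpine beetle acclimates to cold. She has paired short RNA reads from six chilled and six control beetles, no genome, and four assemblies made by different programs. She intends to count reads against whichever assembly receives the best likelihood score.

Question 1. How could that choice affect her counts?

RSEM-EVAL's likelihood-based score favors completeness and, although it penalizes size, tolerates duplicates and misassemblies. Reads could be divided among redundant contigs.

Question 2. Would switching to TransRate solve this?

No. It forgives fragmentation and may nearly invert the ranking, so either score largely dictates the winner. Findings differ among labs, so she should run both on identical reads and compare.

Question 3. What should settle a disagreement?

She should shortlist assemblies by complete BUSCOs and nearly full-length, single-contig protein matches, then prefer fewer duplicated BUSCOs.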